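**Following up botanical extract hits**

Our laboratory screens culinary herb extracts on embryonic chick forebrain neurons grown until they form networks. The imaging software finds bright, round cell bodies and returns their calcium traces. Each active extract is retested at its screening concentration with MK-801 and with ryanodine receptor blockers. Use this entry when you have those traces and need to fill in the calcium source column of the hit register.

These traces arise from software that keeps somata and discards processes. Because stores are plentiful in somata and NMDA receptors cluster on dendrites, an extract can appear to act solely on stores while also driving influx.

1. Segment somata, neurites and all cellular area from baseline images, and confirm that each responds to NMDA. Calculate background-subtracted change over baseline separately, since bright somata can swamp neurites.
2. Run vehicle and several concentrations, including about triple the screening level, with each blocker, both and neither. Somata may reveal MK-801 sensitivity only at stronger exposures.
3. Check negative results by uptake, which captures entry anywhere in the cell. Give ⁴⁵Ca with extract for ten minutes, rinse with ice-cold calcium-free buffer plus 2 mM EGTA, lyse and count. The dendritic explanation is inferred, so neurite imaging cannot replace this step.
4. Compute block as 1 − (extract with blocker − blocker alone)/(extract − vehicle), because blockers alter resting uptake themselves.
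5. Register NMDA receptor involvement if MK-801 blocks evoked uptake. Avoid the label "agonist", as activation could be indirect.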